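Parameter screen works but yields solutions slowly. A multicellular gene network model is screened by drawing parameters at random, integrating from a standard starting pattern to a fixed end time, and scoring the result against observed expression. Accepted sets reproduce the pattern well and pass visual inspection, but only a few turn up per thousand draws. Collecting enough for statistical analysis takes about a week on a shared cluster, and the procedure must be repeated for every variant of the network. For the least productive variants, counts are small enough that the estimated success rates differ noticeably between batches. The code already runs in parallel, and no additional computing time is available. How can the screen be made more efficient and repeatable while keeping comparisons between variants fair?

Stop spending full integrations on draws that are going to fail, since they consume nearly all your time.

1. Reject early. Score at a few intermediate times and abandon runs that have settled into the wrong pattern or irreversibly lost essential expression. Check these rules against complete runs for each variant, so that slow successes survive.
2. Check the starting pattern. Zeroing regulators already expressed at that stage creates transients that can derail workable draws. For each draw, solve their subnetwork's steady state and use it in the cells expressing them. Gains depend on the model, and starting nearer the target eases the test, so pilot both starts on identical draws and report both rates.
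3. Make each run cheaper. Profile a few hundred draws. If a handful dominate the time, use a stiff solver. Compile the equations, simulate the smallest repeating unit if the pattern is periodic, and screen at loose tolerance, confirming hits and near misses at full accuracy.
4. Give every variant the same saved draws for shared parameters, with identical ranges, starting rules and scoring. This makes the screen repeatable and allows paired comparisons.
5. Sample to a target precision. Batch differences are expected with small counts: 25 hits gives about 20% relative standard error, and 100 gives 10%. Shift time from productive variants to poor ones and report confidence intervals.

If hits remain too scarce, use importance sampling around pilot successes, keeping about 20% of draws from the original distribution and weighting the results to recover unbiased rates. Optimization is faster if you only need example solutions, but its yield cannot be compared as a success rate.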